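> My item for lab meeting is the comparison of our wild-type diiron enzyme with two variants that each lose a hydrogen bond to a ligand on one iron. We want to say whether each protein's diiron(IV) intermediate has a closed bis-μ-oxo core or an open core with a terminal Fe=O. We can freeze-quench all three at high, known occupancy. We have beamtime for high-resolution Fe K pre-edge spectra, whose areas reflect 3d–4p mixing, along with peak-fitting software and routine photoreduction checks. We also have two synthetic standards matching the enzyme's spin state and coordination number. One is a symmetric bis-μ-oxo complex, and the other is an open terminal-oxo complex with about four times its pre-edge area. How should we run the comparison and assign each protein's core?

The tempting approach is to fit each pre-edge area and assign the core by the nearer standard. Mixtures could distort that comparison, but occupancy is high and known, so they can be corrected for. Photoreduction is already checked, spin state and coordination number are matched, and a fourfold separation should comfortably exceed fitting error.

The harder issue is what causes that separation. Pre-edge area grows as an iron site departs from inversion symmetry and mixes 4p character into its 3d orbitals. A short terminal Fe=O bond does this strongly, but the area does not directly report whether that oxygen also contacts the second iron. A closed core with unequal bridges, giving an iron one short and one long bond to oxygen, could also gain considerable intensity. The symmetric standard therefore represents the low end of the closed range, with the upper end unknown.

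This matters especially for these variants. Removing a hydrogen bond to a ligand on one iron changes its donor strength, which can lengthen the opposite bridge bond and shorten others. The mutation could thus raise the area while the core stays closed, mimicking the very opening being sought. Using wild type as the baseline does not solve this, and its own site need not be symmetric. Nor would an intermediate area establish a mixture of open and closed cores. Whether distortion could span the full fourfold gap is uncertain, but these two standards cannot exclude it.

An assignment needs a measurement more specific to bonding. Terminal iron(IV)-oxo stretches generally lie around 800 to 850 inverse centimetres, while diamond-core modes usually lie lower, around 650 to 700. Oxygen-18 substitution can identify these bands, although a missing band proves little.

The pre-edges should be collected under identical conditions and reported as measures of site distortion, since area alone is very unlikely to settle the structures. Each core should be assigned from oxygen-18-sensitive resonance Raman bands in parallel freeze-quenched samples, and any protein without a diagnostic band should remain unassigned, however large its pre-edge.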